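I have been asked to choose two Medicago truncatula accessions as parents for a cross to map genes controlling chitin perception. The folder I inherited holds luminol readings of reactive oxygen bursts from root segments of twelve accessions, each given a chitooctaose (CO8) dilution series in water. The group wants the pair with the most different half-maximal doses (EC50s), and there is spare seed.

Repeat the curves with CO8 protected from degradation before choosing parents. My reason is that Medicago root chitinases can destroy about half the dose in 10 minutes. An accession that digests it faster could look like a poor perceiver, and we might end up mapping chitinase activity.

I will rest 5 mm segments overnight in water, then give them 30 minutes in 1 mM acetazolamide to inhibit those enzymes. Next I will swap in 200 µL of CO8, 20 µM luminol, 10 µg/mL horseradish peroxidase and fresh 1 mM acetazolamide, and immediately record for 40 minutes. That second addition matters most, because the tissue keeps secreting enzymes.

Each accession needs roughly 0.1 nM to 10 µM CO8, with and without inhibitor, at matched pH and DMSO. I will subtract each series' own blank and allow separate maxima, since protection can strengthen the burst.

I will choose on the protected EC50s, though they remain apparent values. I cannot predict whether the ranking will move. Before crossing, I should check by mass spectrometry that both candidates leave similar amounts of CO8 intact under inhibition.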